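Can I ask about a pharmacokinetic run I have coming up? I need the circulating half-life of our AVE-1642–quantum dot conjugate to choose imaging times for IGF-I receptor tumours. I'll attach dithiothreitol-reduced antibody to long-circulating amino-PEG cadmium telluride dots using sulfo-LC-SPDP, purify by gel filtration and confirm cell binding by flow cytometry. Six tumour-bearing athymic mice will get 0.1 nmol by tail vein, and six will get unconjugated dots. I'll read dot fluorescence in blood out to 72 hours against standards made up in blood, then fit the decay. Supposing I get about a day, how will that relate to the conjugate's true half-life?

Sulfo-LC-SPDP couples the dots' amines to your antibody's thiols through a disulfide, and your blood assay sees only the dots. That bond is unhindered, so it can exchange with plasma thiols such as cysteine and albumin, on a rough timescale of hours to a day or so. That overlaps your measurement, and a long-circulating dot that loses its antibody will stay in the blood and keep fluorescing. Gel filtration and flow cytometry only establish what you injected, and the unconjugated group won't reveal when the antibody comes off.

So your figure of about a day will describe total dots and probably overestimate the intact conjugate's half-life. For illustration, if dots cleared with a 24-hour half-life and lost their antibody with another 24-hour half-life, intact conjugate would halve in about 12 hours. Late images could then largely reflect passive uptake of stripped dots.

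I'd switch to a thioether linker such as sulfo-SMCC, or capture the conjugate from each plasma sample on immobilised receptor and choose imaging times from that fluorescence curve.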